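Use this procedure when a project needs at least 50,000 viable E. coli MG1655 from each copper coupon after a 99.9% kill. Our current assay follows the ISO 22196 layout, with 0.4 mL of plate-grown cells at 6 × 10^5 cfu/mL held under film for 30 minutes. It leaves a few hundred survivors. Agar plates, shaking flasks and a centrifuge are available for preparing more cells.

The existing kill was obtained with plate-grown cells, and that is the condition most easily lost when scaling up.

1. Harvest extra plates. Cells from shaking flasks are less susceptible and would change the kill.
2. Keep the 30-minute exposure, since time strongly affects R = log10(control count / copper count). Hold inert controls equally long. If R needs adjusting, run a time course on fresh coupons.
3. Calculate density = required survivors × 10^R / volume. Here that is 1.25 × 10^8 cfu/mL, so prepare 2 × 10^8 in 1/500 nutrient broth.
4. Make no advance correction for copper binding. It predicts a large loss of kill, whereas R on metal tends to hold from 10^5 to 10^9 cfu/mL.
5. Confirm this locally, because support is slim and findings elsewhere are mixed. Regress R on log10 density using three densities and three independent cultures. Run the densities together, as R can drift a log between experiments.
6. Recover in full-strength nutrient broth. To confirm that killing stops, compare a small inoculum's survival in saline, fresh broth and copper-exposed broth.
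7. Record the higher inoculum, since it departs from the standard.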